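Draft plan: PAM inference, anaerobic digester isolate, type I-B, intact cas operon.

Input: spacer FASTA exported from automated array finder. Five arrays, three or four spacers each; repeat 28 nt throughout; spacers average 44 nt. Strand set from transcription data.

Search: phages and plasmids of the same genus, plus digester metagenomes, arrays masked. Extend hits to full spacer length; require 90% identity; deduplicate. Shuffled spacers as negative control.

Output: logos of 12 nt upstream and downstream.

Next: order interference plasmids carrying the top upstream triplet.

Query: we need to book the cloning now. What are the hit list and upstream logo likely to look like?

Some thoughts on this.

With only fifteen to twenty spacers, I expect few hits at best, although digester metagenomes are the right place to look. Transcription data should settle orientation, masking removes matches to other arrays, and shuffling measures chance matches. All of that takes for granted that the exported sequences really are spacers from end to end.

The lengths make me doubt it. Type I-B spacers are usually in the mid to upper thirties, so an average of 44 is long. Repeat plus spacer comes to 72 nt, which would also fit a repeat of 36 or 37 with an ordinary spacer of 35 or 36. With just four or five repeats per array, one degenerate copy can make a finder end the repeat early and assign the remainder to every spacer. Getting 28 in all five arrays is mildly reassuring, but related arrays could be trimmed alike.

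If about eight repeat bases are attached, even a perfect protospacer acquires roughly six mismatches on extension. The 90% threshold allows only four across 44 nt, so most true targets would be discarded while the shuffled control looked clean. For any survivors, extra bases at the 5' end would put the real PAM inside the supposed protospacer, and the upstream window would miss it. Extra bases only at the 3' end would leave the PAM correctly placed but barely sampled.

I think misplaced boundaries are more likely than not, so I expect a nearly empty hit list and a flat or spuriously spiky logo whose top triplet is unreliable. I would hold the triplet-specific order and align the spacers in their raw arrays today, looking for nearly invariant bases at either end. Any such bases should go back to the repeat, and the rerun search should decide what gets cloned.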